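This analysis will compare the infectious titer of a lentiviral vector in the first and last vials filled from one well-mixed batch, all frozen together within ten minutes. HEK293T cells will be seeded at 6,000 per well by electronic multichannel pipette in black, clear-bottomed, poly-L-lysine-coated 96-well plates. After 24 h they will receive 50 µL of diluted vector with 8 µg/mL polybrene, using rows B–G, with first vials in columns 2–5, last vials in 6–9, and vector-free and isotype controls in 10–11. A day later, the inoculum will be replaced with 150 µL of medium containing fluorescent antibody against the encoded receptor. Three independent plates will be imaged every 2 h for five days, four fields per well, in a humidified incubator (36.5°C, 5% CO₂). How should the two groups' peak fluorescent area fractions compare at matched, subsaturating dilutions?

Let's follow the vector from vial to image and look for anything that treats the groups differently. Filling surfaces can adsorb particles, and lentivirus decays while warm. But we have one well-mixed batch frozen together, and ten minutes is short against a decay time of hours or longer. Vial walls and thawing should cost both groups about the same.

Now we draw the plate. First vials sit to the left and last vials nearer the middle, so evaporation, temperature or dispensing order could masquerade as a vial effect. However, rows B–G and columns 2–11 exclude the whole perimeter, where drying and thermal gradients are strongest, and we have 150 µL in a humidified incubator. Column 2 is the most exposed. If it read 10% off, as a rough allowance, it would move a four-column average by only 2.5%. To create a 20% group difference alone, it would need to be about 80% off. Electronic dispensing from a mixed suspension should not approach that, and dividing by cell area softens small seeding differences.

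What else do our materials do? Poly-L-lysine holds cells down but can also bind vector and antibody. Polybrene aids attachment of vector but can slow growth. The medium change can lift cells, antibody can drive receptor internalization, and repeated illumination can bleach the label. These may shift the absolute signal, but both groups get the same exposure, along with the same black plastic and 36.5°C incubation, so their ratio should hold.

We should therefore expect essentially equal peak fluorescent area fractions at matched, subsaturating dilutions, with a last-to-first ratio near 1 within ordinary assay scatter and no consistent direction across the three plates. The layout is adequate as planned, and that result would support comparable infectious titer at the start and end of the fill.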